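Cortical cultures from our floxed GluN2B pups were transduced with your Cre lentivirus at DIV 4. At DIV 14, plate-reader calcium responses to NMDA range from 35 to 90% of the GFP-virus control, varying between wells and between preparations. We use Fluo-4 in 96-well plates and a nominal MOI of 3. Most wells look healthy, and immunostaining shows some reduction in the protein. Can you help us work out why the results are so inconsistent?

The likeliest cause is variable transduction. The reader averages deleted and untouched neurons, and a nominal MOI of 3 can deliver much less on primary cultures. Stain the wells you've read for Cre and NeuN or MAP2, then plot response against the percentage of Cre-positive neurons. If they track, test MOIs of 1, 3, 5 and 10 using single-use aliquots from one lot, and choose the lowest giving about 90% transduction. Include wild-type neurons to check for Cre toxicity.

Next is the GluN2A contribution, which is rising at DIV 14 and varies with density and maturity, so even complete deletion leaves a response. Add 3 µM ifenprodil to parallel wells. Substantial block in Cre wells indicates remaining GluN2B, whereas little block, with clear inhibition in controls, points to other subunits. For leftover GluN2B, transduce at DIV 1 or 2. For GluN2A, standardize plating density and report the ifenprodil-sensitive component.

The assay may add scatter too. GFP overlaps with Fluo-4, raising the control baseline and distorting normalized responses, so use a nonfluorescent control, ideally inactive Cre, or a red calcium dye. Use magnesium-free buffer with 10 µM glycine, 1 µM TTX and 10 µM NBQX, avoid edge wells, and treat each preparation as one replicate.

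If variability persists, image single cells and compare Cre-positive with Cre-negative neurons. Send us the lot number if transduction stays low.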